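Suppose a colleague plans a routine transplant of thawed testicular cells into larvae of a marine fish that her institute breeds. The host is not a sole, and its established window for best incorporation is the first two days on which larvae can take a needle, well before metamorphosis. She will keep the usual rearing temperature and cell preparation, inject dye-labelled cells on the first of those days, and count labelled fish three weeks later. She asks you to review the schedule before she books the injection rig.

A hasty review would tell her that she is injecting too early, and would move her out of the best window for her fish.

That objection belongs to Senegalese sole. In sole reared at 22 °C, thawed testicular cells are incorporated best at the onset of metamorphosis, about 10 days after hatching, and injecting on day 6 cuts the share of labelled larvae by more than half. Someone who picks the youngest sole larvae out of habit therefore loses many positives.

Timing differs between species, however, and her host already has an established window. It falls at the youngest injectable stage, and she is using the conditions for which it is known. The sole schedule gives her no reason to wait or to add a comparison of stages.

She should inject on the first day as planned and rear the larvae alongside uninjected siblings. At three weeks, she should divide the number with abdominal label by the number injected and record survival separately. Approve the schedule and let her book the rig.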